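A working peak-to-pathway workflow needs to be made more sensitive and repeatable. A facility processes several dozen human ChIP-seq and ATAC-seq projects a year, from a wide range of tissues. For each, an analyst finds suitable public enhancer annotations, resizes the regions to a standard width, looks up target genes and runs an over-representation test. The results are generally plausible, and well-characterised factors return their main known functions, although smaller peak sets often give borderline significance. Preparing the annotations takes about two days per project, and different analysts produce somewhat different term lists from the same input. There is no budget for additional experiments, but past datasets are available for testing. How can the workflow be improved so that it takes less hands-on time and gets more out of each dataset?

Build one enhancer-to-gene map pooled across tissues and use it for every project. This removes the two days of preparation and most analyst variation, while broader coverage should help small peak sets.

Combine enhancer regions from ENCODE and FANTOM5 with links from ABC, ENCODE-rE2G and chromatin loops. Keep the original enhancer boundaries, since widening them tends to blur assignments. Send unlinked distal peaks to the gene with the nearest TSS, because catalogues are incomplete and dropping those peaks discards real signal. This suits enrichment, though some individual assignments will be wrong. Make several candidate maps, varying the sources. Keep promoter assignments in each.

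Choose between them using past datasets from well-characterised factors, scoring precision and recall against each factor's GO annotations. Confirm that the winner matches or beats your manual results and plain nearest-gene assignment on held-out factors and tissues, and check false positives with matched random regions.

Replace the over-representation test with one that corrects for how much sequence each gene is assigned. The Bioconductor package chipenrich accepts custom maps, with ChIP-Enrich suiting smaller peak sets and Poly-Enrich large ones, including ATAC-seq. Limiting terms to about 15 to 500 genes reduces the multiple-testing burden, and downsampling old datasets will show how few peaks you can trust.

Finally, put everything in a containerised pipeline with fixed genome, map and ontology versions. Reserve tissue-specific annotation for projects where unusually few distal peaks overlap the pooled enhancers, or where individual links must be right.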